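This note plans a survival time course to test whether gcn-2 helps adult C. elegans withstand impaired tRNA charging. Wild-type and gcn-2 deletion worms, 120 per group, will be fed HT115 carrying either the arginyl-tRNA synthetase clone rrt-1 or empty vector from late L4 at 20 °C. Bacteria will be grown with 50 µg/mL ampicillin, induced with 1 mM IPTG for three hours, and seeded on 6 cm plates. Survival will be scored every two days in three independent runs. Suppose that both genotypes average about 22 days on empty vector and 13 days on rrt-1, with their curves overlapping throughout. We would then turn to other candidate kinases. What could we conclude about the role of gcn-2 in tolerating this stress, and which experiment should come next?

Overlapping curves would show that deleting gcn-2 has no detectable effect on survival under this treatment. Whether that justifies moving to other kinases depends on what the treatment did.

Failed RNAi is unlikely. Although IPTG is specified only for the liquid induction, a fall from 22 to 13 days indicates a substantial effect of the clone. Ampicillin, IPTG and HT115 are shared with the controls, and equal survival on empty vector argues against general frailty of the mutant. Starting at late L4 avoids larval arrest, while three runs of this size make a large missed difference improbable.

The strength and duration of the knockdown are harder to dismiss. GCN-2 responds to impaired charging by phosphorylating eIF2α, reducing demand for charged tRNA and favoring stress gene expression. That could buffer a partial shortage, but it cannot replace an essential synthetase. Lifelong, undiluted RNAi might therefore kill both genotypes at a rate that no such response could alter. Survival for 13 days leaves room for the mutant to die sooner, but does not show that the damage was ever rescuable. Nor do the curves show that GCN-2 was activated.

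Compensation by another kinase, most plausibly PEK-1, remains possible, but predicts that eIF2α phosphorylation still rises without gcn-2. Testing other mutants under the same conditions risks equally ambiguous negatives.

The next experiment should repeat the comparison with rrt-1 bacteria at full strength and serially diluted with empty-vector bacteria, measuring phospho-eIF2α in parallel during the first days, before deaths begin. A gcn-2-dependent rise is likely, whereas a survival benefit at milder doses is quite uncertain. Such a benefit would establish a protective role, and continued overlap despite activation would support dispensability for survival. Other kinases become the priority if the rise persists in the mutant.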